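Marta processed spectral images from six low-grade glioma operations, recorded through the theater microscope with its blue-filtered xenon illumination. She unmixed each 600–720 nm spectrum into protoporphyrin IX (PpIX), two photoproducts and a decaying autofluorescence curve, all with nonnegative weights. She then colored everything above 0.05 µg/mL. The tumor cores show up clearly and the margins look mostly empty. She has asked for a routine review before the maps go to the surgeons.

Most people would start with a decaying background, since tissue autofluorescence does fall over this range. Under a filtered lamp, however, the camera also receives leaked light reflected from the brain. This grows toward longer wavelengths, can dominate, and persists after dark and response correction. Marta's model cannot follow it, so it spills into the residuals and fluorophore weights. Her empty margins may contain PpIX.

The essential change is to replace the decaying curve with b₀ + b₁(λ − 660)/60 and **remove the bounds on those two coefficients**. A nonnegative solver can do this if she supplies both positive and negative copies of the constant and slope columns. The PpIX amplitude a and the photoproduct weights stay nonnegative.

She should then add known PpIX signals to her blank spectra and run both versions. Underestimation by the old model is likely but has not been measured. She should also plot residuals for PpIX-free phantoms, normal cortex and specular highlights. Curvature or a measured leakage term belongs in the model only if those show a consistent shape.

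The 0.05 cutoff should go too, because the detection limit can worsen by tens of times between lightly and heavily blooded tissue. She should calculate s²(AᵀA)⁻¹ using each pixel's residual variance s² and the design matrix A, without duplicated columns. From this comes h, the 99.99% confidence half-width of a. Pixels with a = 0 stay clear, and the rest get opacity max(0, 1 − h/a).

To report concentrations, she should divide fluorescence by Rx·Rm^p, using calibrated white-light reflectance at 465–485 nm (Rx) and 625–645 nm (Rm). She must derive p, the factor's limits and the scale from phantoms covering realistic absorption and scattering, and distrust results under about 1% blood.

Before release, she needs a contact probe comparison and dilutions exceeding a contrast-to-noise ratio of three against matched blanks. Even then, the maps are not histologically validated.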